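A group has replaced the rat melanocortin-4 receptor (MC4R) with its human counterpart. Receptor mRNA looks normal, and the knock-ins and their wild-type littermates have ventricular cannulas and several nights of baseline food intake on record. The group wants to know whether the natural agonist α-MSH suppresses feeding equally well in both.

Most people would inject a nanomole, but responses saturate: response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose. A k-fold potency loss leaves a fractional gap of dose/(dose + ED50) − dose/(dose + k × ED50). Setting its derivative to zero locates the peak at √k × ED50. Far above that, both genotypes look normal.

So give vehicle, the lowest dose reliably effective in wild-type littermates, and five times that, then test the genotype-by-dose interaction. Tentative mouse doses are 40 and 200 pmol; rats need their own titration.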